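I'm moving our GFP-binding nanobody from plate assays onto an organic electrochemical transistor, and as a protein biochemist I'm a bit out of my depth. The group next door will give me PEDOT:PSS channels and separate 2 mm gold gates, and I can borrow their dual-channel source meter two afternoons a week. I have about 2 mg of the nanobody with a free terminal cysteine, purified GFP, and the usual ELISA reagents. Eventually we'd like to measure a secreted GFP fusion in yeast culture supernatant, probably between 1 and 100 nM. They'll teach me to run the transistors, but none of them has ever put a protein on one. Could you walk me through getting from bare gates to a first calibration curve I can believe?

Put the nanobody on the gold gates through its cysteine and keep the channels free of protein. Do the binding away from the transistor, as in an ELISA, then read in clean buffer. You can prepare gates the day before your instrument slot.

- Clean the gates using your neighbours' method, typically cycling in 0.5 M sulfuric acid until the voltammogram repeats.
- Reduce a nanobody aliquot with 1 mM TCEP for 20 minutes at room temperature, then desalt into PBS.
- Apply 10 µL at 50 to 100 µg/mL for two hours in a humid box. Backfill with 1 mM mercaptohexanol in PBS for 30 minutes, block with 1% BSA and refrigerate in PBS.
- Confirm binding on a spare gate using GFP and an HRP-linked anti-GFP antibody, alongside a gate without GFP. This separates chemistry problems from electrical ones.

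For readout, start in 0.1× PBS to reduce charge screening, with the drain at −0.2 V, sweeping the gate slowly from −0.2 to +0.4 V. Fix the gate position and wetted area, and repeat until the curves overlap.

Run three blank incubations first to measure drift. Then apply 0.1, 0.3, 1, 3, 10, 30 and 100 nM GFP for 15 minutes each, rinsing before every reading. Plot the gate voltage shift at a fixed drain current against log concentration, since that compares better between channels than raw current. Expect millivolts to tens of millivolts.

I would believe a curve that repeats on three independent gates, exceeds three standard deviations of the blanks, and is absent with an irrelevant nanobody (BSA-only gates will do initially). If binding is poor, try maleimide coupling to a monolayer, which keeps the protein off bare gold. If binding is good but the signal is weak, try 0.01× PBS.

Plot the control separately before subtracting it. Even after BSA blocking, proteins that rinse away can shift a nanobody gate's potential, which buffer blanks miss and subtraction turns into signal. If GFP or spent medium moves the control, try conditioning all gates overnight at 4 °C in 10 nM lysozyme in 1× PBS. This may not suit every surface, so check that the control stays flat and GFP still binds.

Common GFP nanobodies release very slowly and may saturate early, so use a fresh gate for each unknown. Dilute supernatants into range, neutralise them, and make standards in equally diluted spent medium from a strain without GFP.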